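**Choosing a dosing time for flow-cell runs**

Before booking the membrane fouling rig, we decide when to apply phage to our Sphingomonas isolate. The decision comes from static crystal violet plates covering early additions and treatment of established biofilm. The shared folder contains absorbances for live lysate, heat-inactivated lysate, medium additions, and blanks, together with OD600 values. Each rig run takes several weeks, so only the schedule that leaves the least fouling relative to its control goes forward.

Score every schedule against wells given an equal volume of plain medium, and list heated lysate as a treatment in its own right. Heated lysate can promote biofilm, so using it as the reference could commit the rig to a schedule that does nothing or worsens fouling.

1. **Confirm that the groups match.** Wells start with 200 µL of culture at an OD600 of 0.15. Each schedule needs 10 µL additions of live lysate (P, about 10^6 PFU), equally diluted heated lysate (H), and medium (U). Rerun any schedule lacking U, because the other groups cannot supply it.

2. **Separate prevention from removal.** For prevention, dose different wells at 0, 3, and 6 hours and stain at 24 hours. For removal, dose 24-hour biofilms and stain at intervals through the following 24 hours. Early dosing can stimulate attachment, while established films may respond slowly. Always record OD600 first, since washing discards the suspended cells.

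3. **Calculate both effects against U.** Use blank-corrected means within each independent experiment to limit day-to-day variation. Record 100 × (P − U) / U and 100 × (H − U) / U. This step matters most, because an inflated reference can turn a real increase into apparent clearance.

4. **Tabulate H/U for each schedule.** The heated-lysate response is not found consistently across laboratories, so we must measure ours. If this ratio varies with timing, scoring against H could change which schedule wins.

5. **Choose on the live effect.** Advance the schedule with the largest reproducible drop below U. A drop below H alone shows only that heating alters the lysate's effect. If nothing beats medium, postpone the booking.

6. **Investigate increases before changing the dose.** Check OD600 and image for dead cells and extracellular DNA, because successful infection can accompany heavier staining.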